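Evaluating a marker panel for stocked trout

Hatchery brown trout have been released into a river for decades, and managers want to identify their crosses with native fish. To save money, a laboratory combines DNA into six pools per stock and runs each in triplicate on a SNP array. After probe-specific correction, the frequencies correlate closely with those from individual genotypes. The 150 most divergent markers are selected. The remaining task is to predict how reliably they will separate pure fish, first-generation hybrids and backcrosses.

Simulating directly from these frequencies can overstate the panel's power, because pools tend to make stocks look too different. Measurement noise adds to apparent divergence, and rare shared alleles probably get scored as absent, making markers seem diagnostic. A correlation near 1 can hide both effects. Pools reserved for validation carry the same errors, so they cannot expose the problem.

A conservative evaluation has five steps.

1. Measure the inflation. Type some trout both individually and in pools, preferably fish that were not used for probe calibration. Calculate Fst both ways against the same comparison stock, across the genome and for the 150 markers. Subtract the individual value from the pooled value.

2. Remove apparent fixation. Replace pooled frequencies of 0 with ε and those of 1 with 1 − ε. Start at ε = 0.025, and refine it from the true frequencies of alleles the pools missed.

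3. Bring the stocks closer. For each resulting frequency f, draw from Beta(kf, k(1 − f)), starting with k = 200. Accept the first draw that is nearer than f to the other stock's frequency. Accepting draws in both directions would only add noise. Treat every stock estimated even partly from pools, and leave any typed wholly as individuals unchanged.

4. Check the shift. Simulate the parental stocks and recalculate panel Fst. Aim for a fall at least as large as the panel inflation from step 1, lowering k if necessary. Then generate and classify the hybrids.

5. Repeat with populations that had no role in marker choice, since selecting the most divergent SNPs creates its own optimism.

This procedure is a heuristic with a narrow evidence base, assessed only on simulated hybrids. Inflation may differ between arrays and be worse with degraded DNA, which makes step 1 essential. The adjusted frequencies should never be presented as unbiased estimates.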